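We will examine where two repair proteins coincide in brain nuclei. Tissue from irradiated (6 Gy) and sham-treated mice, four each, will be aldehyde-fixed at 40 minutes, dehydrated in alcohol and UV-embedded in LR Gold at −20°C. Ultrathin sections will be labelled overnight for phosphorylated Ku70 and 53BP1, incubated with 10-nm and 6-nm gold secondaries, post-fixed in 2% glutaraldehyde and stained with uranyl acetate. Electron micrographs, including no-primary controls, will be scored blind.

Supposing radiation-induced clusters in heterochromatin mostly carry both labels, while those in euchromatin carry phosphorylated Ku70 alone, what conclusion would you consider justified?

A gold particle marks an antibody bound to an epitope exposed at the section surface. Two particle sizes in one cluster therefore place both proteins within a few tens of nanometres of each other. The informative observation here is an absence, so the main question is whether 53BP1 could be present in euchromatin but hidden.

Dehydration and embedding might collapse open chromatin or extract its proteins. To produce this pattern, however, preparation would have to remove nearly all detectable 53BP1 from euchromatic sites while sparing phosphorylated Ku70 at those same sites and 53BP1 in neighbouring heterochromatin. Aldehyde fixation precedes dehydration, cold acrylic embedding is gentle, and glutaraldehyde secures the antibodies before staining. The euchromatic Ku70 label shows directly that this compartment retains antigen and gold. Such selective loss is unlikely.

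Small particles could also be overlooked, but 6-nm gold is easier to see against pale euchromatin than against dense, uranyl-stained heterochromatin. That bias works against the observed pattern. Incomplete labelling would leave some clusters singly labelled by chance, but would not readily sort them so consistently by compartment.

Finally, the double label could be spurious. If 53BP1 were absent and dense chromatin merely sticky, small gold would appear there in sham tissue or no-primary controls too. If its secondary recognised the Ku70 antibody, euchromatic clusters would also carry both sizes. Neither fits the supposed result.

The justified conclusion is that, 40 minutes after 6 Gy, phosphorylated Ku70 marks radiation-induced sites in both compartments, while detectable 53BP1 accumulates with it preferentially in heterochromatin. This is consistent with breaks being handled differently according to chromatin context. It does not establish that the proteins bind each other, that 53BP1 is required for heterochromatic repair, or that it never visits euchromatic breaks at other times.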